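To sort isolates of the pig gut bacterium Brachyspira hyodysenteriae into weak and strong, microbiologists measure how well cultures of equal density destroy red blood cells. Some apparently weak isolates catch up when grown denser, and nobody knows why. Repeating the dilute test only repeats the wrong label.

In general, a score obtained at one setting describes the candidate and the setting together, and it undersells candidates that need another.

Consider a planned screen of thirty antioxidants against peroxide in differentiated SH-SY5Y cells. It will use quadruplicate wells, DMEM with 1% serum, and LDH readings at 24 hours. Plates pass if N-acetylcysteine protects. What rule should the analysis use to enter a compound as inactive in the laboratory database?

The compounds stand where the isolates did, and the medium replaces density, although no common mechanism is implied. No statistical cutoff can recover activity that the conditions never let appear. DMEM with 1% serum can hide protection seen in Neurobasal even without pretreatment, so "inactive" could be a lasting mislabel. Only carnosic acid is known to behave so, but a passing plate offers no reassurance, since N-acetylcysteine protects in both.

Enter these negatives as "no protection detected in this medium at this injury level". Retest them on cells moved a day earlier into serum-free Neurobasal-A with 0.4% antioxidant-free B27, with peroxide retitrated to matched injury. Include 5 µM carnosic acid, and if it fails there, check its stock and the injury level before finalising any entry.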